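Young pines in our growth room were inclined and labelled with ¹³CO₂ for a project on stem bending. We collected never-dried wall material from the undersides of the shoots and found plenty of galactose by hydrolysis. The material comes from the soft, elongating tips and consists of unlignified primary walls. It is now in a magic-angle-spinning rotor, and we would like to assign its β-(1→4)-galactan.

Galactan linewidths depend on how freely the chains move. In compression wood, restricted motion and disorder broaden them, making spin diffusion with opposite-wood subtraction necessary. These tips, however, supply hydrated primary walls, where galactan is mobile.

Motion narrows its lines and speeds carbon relaxation, so direct polarisation with fast recycling favours it over cellulose. Its coherences also survive through-bond transfer. The usual direct-polarisation INADEQUATE with a 2 s delay therefore applies. Bonded carbons share a double-quantum coordinate equal to their summed shifts, so start at C1 near 105 ppm and follow successive pairs to C6.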